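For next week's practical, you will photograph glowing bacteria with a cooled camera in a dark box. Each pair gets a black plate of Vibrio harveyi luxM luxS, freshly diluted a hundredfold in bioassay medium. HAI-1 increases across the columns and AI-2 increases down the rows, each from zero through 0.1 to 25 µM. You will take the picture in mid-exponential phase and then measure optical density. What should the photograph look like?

The light from each well reflects all its receptors, including the empty ones. An empty receptor keeps sending phosphate into the shared relay, and that holds luminescence down. So although you may want to draw a glowing gradient along both edges, draw the row without AI-2 almost black. HAI-1 by itself should yield around one part in a thousand of the light from matching AI-2.

Going down the plate, expect brightness to rise until about 5 µM AI-2. Now look along the rows with 0.1–0.25 µM. The smallest HAI-1 dose should roughly double their light, with little gain from more. Divide blank-corrected light by optical density to get R. If R(both) exceeds R(HAI-1) + R(AI-2) − R(vehicle), the mixture is more than additive.

Would tomorrow morning's picture match? Ask which synthase remains. These cells still make CAI-1, which builds up late and may join HAI-1 to brighten that dark row. This explanation is unproven, and results vary among labs, so you will check by photographing your plate at both times.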